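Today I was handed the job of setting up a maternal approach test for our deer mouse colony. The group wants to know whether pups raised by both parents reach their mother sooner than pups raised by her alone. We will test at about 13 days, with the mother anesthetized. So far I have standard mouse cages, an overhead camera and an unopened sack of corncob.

I only get an arrival time when a pup is willing to walk across the floor I give it. Laboratory mouse pups of this age may mostly freeze on all-clean bedding, even within smelling distance of their mother. If deer mice do likewise, I could report a rearing effect on attachment that is really an effect on fear.

My starting floor will be 30 cc of the family's used bedding tossed with 100 cc of corncob, spread uniformly to avoid creating a second destination. Each pup will get a new portion in a cleaned, dried cage, so I must save enough beforehand.

I cannot assume this carries over between species. The evidence in mice is slim, and rat pups can be tested without soiled bedding in 30-minute sessions. I will try spare pups from several litters with and without it, keep everyone warm, and score immobility and arrivals over five minutes. Freezing will send me back to the bedding, whereas slow progress will justify more time, weighed against longer separation. Both rearing groups will then get identical settings.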